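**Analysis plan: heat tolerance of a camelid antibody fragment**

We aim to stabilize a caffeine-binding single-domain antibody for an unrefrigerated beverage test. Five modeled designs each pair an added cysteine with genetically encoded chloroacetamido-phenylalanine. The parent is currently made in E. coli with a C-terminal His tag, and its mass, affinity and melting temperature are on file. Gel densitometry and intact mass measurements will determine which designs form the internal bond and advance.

**Eligible samples.** Designs will be ranked using protein expressed without a tag. Reusing the parent's His tag and nickel purification could generate dimers and oligomers at suitable positions, causing false rejections. Cleavage after purification will not qualify, as chains may already be linked.

**Preparation.** We will select ion-exchange conditions from the fragment's isoelectric point and stability, screen fractions for amber truncation, and concentrate full-length material. Every sample will spend a night near pH 8.5 so that slow closure is less likely to be scored as failure, then move into 50 mM potassium phosphate, pH 7.0.

**Scoring.** Before any size exclusion, we will divide the stapled band's intensity by the summed stapled, parent-like and multimer intensities. Long-range staples should migrate faster than the parent, and a 36 Da loss will confirm closure. Advancement also requires improved melting temperature and retained binding.

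**Uncertainty.** Support for avoiding the tag is thin and confined to myoglobin. If untagged recovery is difficult, we will prepare one design both ways and compare multimer content.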